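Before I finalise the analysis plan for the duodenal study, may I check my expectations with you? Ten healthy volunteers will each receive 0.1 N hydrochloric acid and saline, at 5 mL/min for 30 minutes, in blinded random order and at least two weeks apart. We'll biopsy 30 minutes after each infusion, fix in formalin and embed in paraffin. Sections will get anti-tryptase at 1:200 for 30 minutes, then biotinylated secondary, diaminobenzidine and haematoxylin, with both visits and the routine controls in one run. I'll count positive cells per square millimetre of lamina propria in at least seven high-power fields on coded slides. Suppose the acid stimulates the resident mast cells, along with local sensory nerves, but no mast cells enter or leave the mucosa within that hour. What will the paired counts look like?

Your count depends on how many mast cells are present and whether each remains visible. Their number is fixed by your assumption, and an hour is too short for meaningful proliferation. Could stimulated cells release so much tryptase that they vanish from the count? That would require near-complete emptying. Tryptase is very abundant, release is usually partial, and amplified DAB staining should still mark a partly depleted cell. You may see paler cells or extracellular granules, but each nucleated positive cell still scores once. Detecting activation would take degranulation scoring or a released-tryptase assay. I'd expect similar counts after acid and saline, with paired differences scattered around zero.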